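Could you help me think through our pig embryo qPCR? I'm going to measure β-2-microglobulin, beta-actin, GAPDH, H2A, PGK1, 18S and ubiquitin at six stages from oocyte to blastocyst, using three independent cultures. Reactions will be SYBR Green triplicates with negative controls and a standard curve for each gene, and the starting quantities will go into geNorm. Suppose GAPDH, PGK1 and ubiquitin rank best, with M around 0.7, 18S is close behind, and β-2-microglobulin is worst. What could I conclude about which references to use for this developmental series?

Your embryos initially live on stored maternal RNA, degrade much of it, activate their own genome around the four-cell stage and increase glycolysis towards the blastocyst. GAPDH and PGK1 could therefore move together, and geNorm, which rewards steady ratios, would favour both. For that to overturn your choice, though, they would have to agree with each other while departing substantially from unrelated genes. Ubiquitin ranks alongside them and 18S is close behind, although neither is glycolytic. Co-regulation may influence the exact order, but is unlikely to explain the whole leading group. You can check this with the same data by omitting each glycolytic gene in turn.

The RNA content of an embryo also changes greatly over this period, and geNorm cannot see a change shared by all the genes. That is acceptable for relative expression, because references should track the available RNA. It only becomes misleading if you interpret normalised values as transcripts per embryo.

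You can conclude that GAPDH, PGK1 and ubiquitin are the best supported of these seven for your stages and culture conditions, and normalise to their geometric mean. An M near 0.7 is reasonable for such different stages. Use geNorm's pairwise variation to see whether a fourth gene adds much, with about 0.15 as a guide. If so, 18S is the natural addition, provided your reverse transcription is randomly primed and its abundance stays within the standard curve. Leave out β-2-microglobulin.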